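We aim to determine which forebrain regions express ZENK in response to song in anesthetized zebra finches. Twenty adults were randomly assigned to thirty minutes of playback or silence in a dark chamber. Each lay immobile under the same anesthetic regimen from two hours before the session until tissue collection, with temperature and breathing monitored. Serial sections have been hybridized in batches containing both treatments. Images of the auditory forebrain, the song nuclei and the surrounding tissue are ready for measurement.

The analysis will directly compare all playback birds with all silent controls. In awake finches, song can provoke hopping, which induces ZENK around the song nuclei and makes movement areas look auditory. Such experiments need a stillness criterion and extra birds to cover exclusions. These birds were immobile throughout the session and for long enough beforehand for earlier movement-induced transcripts to subside. No movement exclusions or adjustments are needed.

1. Images will be coded so that the analyst does not know the treatment. Sections will be rejected only for technical faults, such as folds or failed hybridization, before the code is broken.

2. Regions will be outlined from anatomical landmarks. They will include the caudomedial nidopallium, caudal mesopallium, fields L1 and L3, the HVC shelf and the RA cup. Song nuclei will be outlined separately from their borders.

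3. Signal will be measured with fixed imaging settings and corrected for background. Sections will be averaged to give one value per region per bird.

4. For each region, we will fit expression = a + b × playback + batch, with playback coded as one or zero and batch treated as a categorical factor. We will inspect residuals and use a log scale if variance rises with the mean.

5. We will plot every bird's value and report b with its 95% confidence interval. Tests will be Holm-adjusted across regions.

6. Temperature and breathing records will be summarized by group to document comparable physiological conditions.

A region with reliably greater expression after playback will be reported as hearing-responsive under this anesthetic regimen. Anesthesia can substantially weaken sound-induced gene expression, so the absence of a difference will not be taken to show that a region is unresponsive in awake birds.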